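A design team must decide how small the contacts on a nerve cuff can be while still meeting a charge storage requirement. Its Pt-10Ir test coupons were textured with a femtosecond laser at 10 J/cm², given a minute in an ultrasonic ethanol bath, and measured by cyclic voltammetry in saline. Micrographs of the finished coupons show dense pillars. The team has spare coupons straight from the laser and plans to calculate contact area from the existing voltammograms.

An area calculated from these curves would probably be larger than necessary. One minute of sonication can break 5–10 µm pieces off this texture, lowering charge storage and capacitance while the pillars still look intact. Uncleaned coupons mislead in the opposite direction, because some of their charge sits on nanoparticles that later detach.

Clean the spares with a CO₂-snow jet aimed about 30° to the stage. It stabilizes the surface about as well and generally preserves more performance, although it also removes pieces up to 2–4 µm. Image identical sites before and after spraying, and use the mildest setting that clears the nanoparticles.

Run at least three coupons per condition, including uncleaned controls, through 45 cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Confirm that sprayed surfaces change much less than the controls. Then calculate charge storage capacity as ∫|I|dt over one cycle divided by geometric area, and divide the required stored charge by that value to size the contact.

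The evidence is limited, so measure the gain on your own coupons. Implanted durability needs separate testing.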